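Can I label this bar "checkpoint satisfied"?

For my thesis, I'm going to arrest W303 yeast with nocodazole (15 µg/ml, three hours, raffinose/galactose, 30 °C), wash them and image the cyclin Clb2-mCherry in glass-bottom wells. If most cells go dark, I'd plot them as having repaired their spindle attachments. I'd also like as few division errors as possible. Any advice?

That label needs a second marker. With your protocol, most W303 cells that go fully dark start losing Clb2 while the checkpoint protein Mad2 is still in spots, normally a sign of unattached chromosomes. Add Mad2-GFP and, using untreated wells for comparison, reserve the label for cells whose spots clear before Clb2 drops.

For fewer errors, though not necessarily none, use extra Mad2 or the APC-A mutant, which dampens activation of cyclin destruction. Either postpones mitotic exit, and APC-A often leaves nuclei undivided. If you choose extra Mad2, it conceals the spots, so score segregation directly.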